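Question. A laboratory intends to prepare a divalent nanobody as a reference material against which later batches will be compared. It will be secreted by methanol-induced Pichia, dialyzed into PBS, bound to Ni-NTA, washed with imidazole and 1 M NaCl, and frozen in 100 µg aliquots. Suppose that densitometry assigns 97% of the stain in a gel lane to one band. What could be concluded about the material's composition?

Model answer. A percentage covers only what the measurement can detect. Matter outside that class is left out of the total, and if it adheres to the product, even a highly selective capture step may fail to exclude it.

The figure therefore means that about 97% of the stainable protein runs at one size. Nanobodies from methanol-induced Pichia can also bear a yellow pigment, probably held by several types of noncovalent contact, which withstands both proposed washes. Certifying the material as 97% pure would overstate the evidence, and could make a pigmented sample the standard for every later batch.

The laboratory should also record a spectrum against elution buffer, in which pigment appears as a broad peak around 400 nm. If it is present, the resin-bound nanobody should receive 20 column volumes of 1% LDAO, followed by 30 of detergent-free buffer before elution. This treatment removes the color at no noticeable cost in protein, and Triton X-100 cannot substitute for it. The reference should be accepted only when it retains antigen binding and has no detectable absorbance between 350 and 500 nm.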